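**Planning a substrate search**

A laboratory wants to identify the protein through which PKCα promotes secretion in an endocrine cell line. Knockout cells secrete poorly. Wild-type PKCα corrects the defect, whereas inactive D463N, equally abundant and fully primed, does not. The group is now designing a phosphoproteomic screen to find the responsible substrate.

Such a substrate may not exist, because a primed mutant can also lose conformation-dependent functions. D463N binds ATP over 1,000-fold more weakly than wild type and is regulated abnormally, while inactive D463H binds better and can mimic wild type. Before screening, titrate ATP binding and test both mutants against wild type and vector at matched expression. Rescue by D463H points toward binding partners, although this gain-of-function allele might bypass catalysis. If both fail despite one showing normal regulation, the screen is better justified. Laboratories report mixed results, so verify each allele's behavior locally.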